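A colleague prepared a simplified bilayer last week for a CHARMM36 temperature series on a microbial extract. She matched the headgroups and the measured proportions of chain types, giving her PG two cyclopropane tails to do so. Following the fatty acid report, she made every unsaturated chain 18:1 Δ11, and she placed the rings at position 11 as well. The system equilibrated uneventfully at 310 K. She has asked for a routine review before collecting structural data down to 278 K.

Rebuild the unsaturated tails as oleoyl, 18:1 cis-Δ9, and the cyclopropane tails as cy17:0 cis-9,10 before cooling. Although Δ11 is native, in the extract it sits among minor chains of differing lengths and kink positions. Without them it packs too neatly, and rings at position 11 add to the problem. Expect a bilayer up to roughly 0.1 nm too thick, with ordered patches in the cold that a warm equilibration would not reveal. Shifting the kinks toward mid-chain can restore the missing disorder.

The doubly kinked PG should stay. Giving every lipid an sn-1 palmitoyl would push saturation to one half and encourage gel formation. After editing, she should recount the chains to confirm that the class proportions still hold.

This remedy has not worked uniformly across labs, so she should verify it against a simulation of the entire extract. That means several temperatures, microsecond repeats at 278 K, and agreement in both level and slope for area, thickness and trans dihedral fraction. Passing would not validate permeability or compressibility.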